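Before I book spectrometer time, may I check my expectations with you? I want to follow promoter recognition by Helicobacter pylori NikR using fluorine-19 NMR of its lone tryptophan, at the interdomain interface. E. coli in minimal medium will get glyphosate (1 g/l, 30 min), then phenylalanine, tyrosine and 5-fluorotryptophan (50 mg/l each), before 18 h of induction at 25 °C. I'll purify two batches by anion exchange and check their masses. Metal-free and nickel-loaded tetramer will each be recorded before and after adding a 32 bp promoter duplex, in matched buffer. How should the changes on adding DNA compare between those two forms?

Nickel binding enables NikR to recognise its promoters, and a fluorine at the interdomain interface should sense the rearrangement that accompanies DNA binding. Comparing each form with its own DNA-free spectrum separates that response from the effect of nickel alone.

The label could perturb the interface, and this error need not cancel, because it might favour one conformation. However, fluorine is only slightly larger than hydrogen, and there is just one per subunit. At NMR concentrations of tens to hundreds of micromolar, nanomolar binding would have to weaken roughly a thousandfold to leave much protein unbound. A modest affinity change is far more likely and would preserve the contrast.

Nickel also introduces possible paramagnetic broadening, which would not subtract exactly if DNA altered the metal coordination. Square-planar nickel is diamagnetic, but higher-coordinate or surplus nickel can affect nearby nuclei. This falls steeply with distance, so it is more likely to complicate the interpretation of linewidths than to conceal binding.

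The nickel-loaded tetramer should therefore show a clear change on adding DNA, with shifted or split resonances and some broadening from slower tumbling. The metal-free form should change little, apart from possible slight broadening through weak nonspecific association. With a high-affinity promoter such as ureA, about one duplex per tetramer and the usual magnesium-containing binding buffer, the experiment is reasonable to book.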